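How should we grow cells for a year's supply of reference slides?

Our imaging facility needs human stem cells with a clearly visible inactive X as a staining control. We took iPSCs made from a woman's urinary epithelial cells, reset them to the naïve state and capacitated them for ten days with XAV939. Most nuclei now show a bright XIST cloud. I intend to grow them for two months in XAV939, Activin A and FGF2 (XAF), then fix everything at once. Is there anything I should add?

Best answer: Change the expansion medium to E8, and fix sooner. Keeping the Wnt inhibitor sounds like a way to hold the cells as they are, but the new inactive X erodes faster in XAF. XIST can be gone in about seven weeks, which would leave your positive control blank. It largely persists over that period in E8.

Freeze vials now, and save RNA and coverslips. Grow the rest in E8 on Geltrex at 5% oxygen, feeding daily. Compare XIST by qPCR with today's RNA every few passages.

Today, at three weeks and before the final fixation, combine H3K27me3 staining with XIST and XACT RNA-FISH. A good reference nucleus has an XIST cloud on an H3K27me3 domain. An eroded one lacks both and expresses XACT from both chromosomes. Two XACT spots alone do not disqualify a nucleus, since a recently inactivated X can keep expressing it.

Evidence for the medium effect is thin, so let those slides confirm it in your iPSCs. Even E8 cultures erode eventually, so start each new slide batch from an early vial.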